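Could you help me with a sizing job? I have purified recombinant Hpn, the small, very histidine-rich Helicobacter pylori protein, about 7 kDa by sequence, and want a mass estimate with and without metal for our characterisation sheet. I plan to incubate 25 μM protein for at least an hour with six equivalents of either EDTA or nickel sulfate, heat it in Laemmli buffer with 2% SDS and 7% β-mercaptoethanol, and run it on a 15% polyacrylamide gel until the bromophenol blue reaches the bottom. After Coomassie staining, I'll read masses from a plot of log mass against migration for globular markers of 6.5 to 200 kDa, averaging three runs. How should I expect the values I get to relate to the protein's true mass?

I start from what the gel measures, which is mobility, set by charge, shape and sieving. That translates into mass only if Hpn binds SDS and unfolds as the markers do. Nearly half its residues are histidine, and it has many acidic residues and few hydrophobic ones, so I expect atypical, probably poor, SDS binding and slow migration. A slow monomer could then look just like a dimer or trimer, even with no oligomer present.

Would the gel percentage matter? It cancels only if Hpn and the markers have similar free mobilities in SDS. If Hpn lags because it carries too little charge, it loses relatively more ground in an open gel, while a tighter gel holds the larger markers back and makes Hpn look lighter. That could plausibly shift the estimate by several kilodaltons, which is large for a 7 kDa protein, and averaging three 15% gels would preserve the bias.

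Then I consider the nickel. Six ions add only about 0.35 kDa, so if mass alone mattered I would see almost identical bands. Heat, SDS and mercaptoethanol work against binding, but histidine clusters can hold nickel without a native fold, so I can't assume it is stripped. Any retained metal could compact the chain and alter its charge and SDS binding, easily outweighing the added mass. Equally, no shift would not prove that nickel never bound.

I therefore expect both values to overestimate the true mass, very roughly by 1.5- to 3-fold, and to depend on the gel used. The nickel-treated protein will probably run faster and look lighter despite being heavier, though that direction is less certain. I would report these only as apparent masses on 15% Laemmli gels, and compare a second percentage. For the sheet, I would use intact mass spectrometry for the chain and native mass spectrometry or ICP-MS for nickel content.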